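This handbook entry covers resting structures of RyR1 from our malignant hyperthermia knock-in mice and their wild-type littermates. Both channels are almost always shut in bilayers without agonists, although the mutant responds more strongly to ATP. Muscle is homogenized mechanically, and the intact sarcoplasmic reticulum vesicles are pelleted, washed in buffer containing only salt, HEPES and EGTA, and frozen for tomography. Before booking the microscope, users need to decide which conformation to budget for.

1. Check what surrounds the channel at freezing, because this decides whether resting recordings are a fair guide. CHAPS with lipid can favor opening enough to leave a sensitized mutant mostly open without agonists. Our receptors stay in their own membrane and never meet detergent, so plan on a closed majority for both genotypes.

2. Freeze both samples with the same buffer and grid support, and process them alike, so that handling does not masquerade as a mutation effect.

3. Collect a few pilot tomograms and count usable receptors, since yield varies between vesicle preparations.

4. Divide the number of particles required by the usable closed particles per tomogram, and book that many tomograms. There is no reason to add time for a population opened by detergent.

5. Confirm the state from the inner helices and gate radius where resolution permits, because the cytosolic shell alone does not establish whether the pore is shut.

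6. Compare the two closed maps, so that gating movements stay out of the comparison.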